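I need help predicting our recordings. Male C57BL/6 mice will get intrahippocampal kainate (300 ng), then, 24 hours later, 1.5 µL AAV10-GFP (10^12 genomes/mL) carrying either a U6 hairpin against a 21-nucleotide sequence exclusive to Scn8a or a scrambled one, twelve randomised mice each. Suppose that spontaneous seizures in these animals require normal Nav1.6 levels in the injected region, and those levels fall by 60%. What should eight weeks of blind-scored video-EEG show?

Picture a neuron near your injection site. It endures hours of intense firing after kainate, then meets the vector a day later with its Nav1.6 still in place. If it survives, it begins making hairpin over the following days and loses channels as they turn over, probably reaching substantial knockdown in roughly two to three weeks. Spontaneous seizures develop over a similar or somewhat shorter period, so some may slip through early. That delay would have to last most of your eight weeks to hide the effect, which is unlikely.

Might the transduced neurons simply die? Kainate kills many CA1, CA3 and hilar cells, but dentate granule cells largely survive and can retain the vector for months. Both groups receive the same injury, and your assumed 60% reduction already means the target has been reached. With fewer channels at the axon initial segment, those neurons should be less able to sustain repetitive firing.

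Given your premise, expect scrambled controls to develop recurrent seizures that persist through week 8, while the Scn8a group has far fewer, with many mice possibly seizure-free once knockdown is established. The first week or two may look similar, followed by a clear, sustained separation.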